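**Silencing an MBP tag on glycan arrays**

When you screen a lectin fused to maltose-binding protein (MBP), the tag itself binds malto- and isomalto-oligosaccharide spots. On epoxy-slide arrays probed with antibody-precomplexed protein in PBS, competing with 10 mM maltose removes most of these signals but leaves some on maltotriose and longer maltodextrins. If you assume that maltose has silenced the tag, you can mistake those spots for lectin specificity. Using 10 mM maltotriose instead during binding, with competitor also in the washes, removes all visible tag signals.

The likely explanation is that maltotriose binds MBP about sixfold more tightly. Maltose falls short even at roughly 10,000 times its Kd, so saturation in solution does not guarantee blank spots.

**What to do**

Put 10 mM maltotriose in the binding buffer. One way is to preincubate the fusion with its detection antibodies for 15 minutes on ice in PBS at pH 7.4 containing 0.1% BSA and the maltotriose, then apply it to the array. Keep competitor in the washes too. One option is 1 mM maltotriose, although the best wash recipe is not established.

Run the tag alone with and without maltotriose, matching your fusion's molarity and detection method. Maltodextrin spots should appear without competitor and vanish with it. If any persist, exclude them or change the tag. Credit the lectin only with glycans that are positive in all replicate spots and negative in the blocked tag control.

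**Where this applies**

With other surfaces, buffers or detection methods, use maltotriose anyway as a simple precaution. A trypanosome lectin domain still binds galactose- and mannose-containing glycans in its presence. It could, however, inhibit a lectin that recognizes glucose or α-glucans, so test for that specificity with an MBP-free protein and no competitor.

Maltose remains fine if your matched tag-only control is already blank with it, or if you read only glycans that MBP does not bind, such as lactose. Preparations without MBP need neither sugar.

When you set up a screen of an MBP fusion on an array containing maltodextrins, use 10 mM maltotriose in place of maltose during binding.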